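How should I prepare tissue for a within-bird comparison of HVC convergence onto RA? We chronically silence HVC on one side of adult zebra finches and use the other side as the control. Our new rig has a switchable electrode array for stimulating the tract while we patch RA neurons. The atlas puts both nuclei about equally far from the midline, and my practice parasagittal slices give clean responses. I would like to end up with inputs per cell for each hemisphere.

**Best answer:** Glue each hemisphere to a ramp of about 26°, dorsal side down, before you cut. The atlas tells you where the axons start and end, but they need not stay in that plane on the way. A straight parasagittal cut can sever many of them while the survivors still give clean responses.

1. Fix the ramp to the vibratome stage and split the brain at the midline.
2. Mount both halves as mirror images. I take "dorsal side down" to mean that the medial face rests on the slope with the dorsal edge downhill.
3. Cut at 300 µm. Keep the slice with the most RA, over 600 µm across, and the most incoming fibers.
4. Place the array about 1 mm dorsal to RA. Hold the cell at −70 mV with fast inhibition blocked, and find the electrode pair giving the largest response.
5. Lower the stimulus until 25–75% of trials fail. Average the successes to get the single-fiber current.
6. Raise the stimulus, accepting the current as maximal only when tripling the intensity adds nothing.
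7. Divide each maximum by the mean single-fiber current for the same age and treatment. Cross-check against the inverse of the mean within-cell ratio of single-fiber to maximal current.

The evidence for this angle is thin, so first cut one side flat and the other tilted in untreated birds. Larger maximal currents with similar single-fiber currents mean that more inputs survived. If you gain nothing, check the direction of the tilt and try neighboring angles.

Then keep the geometry fixed, because poorer preservation on the silenced side would look like pruning. Even with a good plane, report your counts as lower bounds that assume linear summation.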